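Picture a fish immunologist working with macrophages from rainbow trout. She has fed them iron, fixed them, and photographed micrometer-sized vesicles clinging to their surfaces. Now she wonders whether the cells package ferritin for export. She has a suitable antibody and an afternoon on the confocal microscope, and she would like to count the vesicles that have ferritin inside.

Turn the detergent almost all the way down. She should use 0.0006% Triton X-100 together with 0.0015% SDS in PBS, leave it on for 8 minutes at room temperature, and follow with a single gentle wash. Everything afterward should be free of detergent.

Many of you would reach for 0.1% Triton, about 170 times as much, trusting the fixative to hold things together. But paraformaldehyde fixes lipids poorly, which is probably one reason these vesicles come away so easily. On mouse macrophages, 0.004% Triton with 0.01% SDS can be enough. She could see handsome, bare cells and wrongly dismiss her idea.

Will the mild mixture save every vesicle? No, she should be prepared to lose something like half, so whatever she counts is a floor.

Remember, too, that support for this recipe is narrow, and trout may differ. She should count by transmitted light before and after staining, and look for internal signal exceeding her isotype and no-detergent controls. If it is faint, she can edge the concentrations upward, keeping far short of the detaching dose.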